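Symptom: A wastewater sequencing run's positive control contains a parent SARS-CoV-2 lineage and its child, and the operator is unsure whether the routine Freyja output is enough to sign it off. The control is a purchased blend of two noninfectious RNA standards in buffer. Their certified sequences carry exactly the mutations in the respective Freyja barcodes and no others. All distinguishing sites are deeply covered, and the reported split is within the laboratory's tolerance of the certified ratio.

Accept the Freyja result. Barcode fitting can shift abundance between close relatives when the genomes present differ from their barcodes, especially by carrying a neighbor's mutations. That happens in community sewage, where the remedy is to fit haplotypes from the full mutation-annotated tree and then sum by lineage. Here, both standards match their barcodes exactly, so the model already describes what is in the tube and a haplotype fit has no mismatch to correct. Record the proportions and coverage, mark the control as passed, and continue processing the run.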